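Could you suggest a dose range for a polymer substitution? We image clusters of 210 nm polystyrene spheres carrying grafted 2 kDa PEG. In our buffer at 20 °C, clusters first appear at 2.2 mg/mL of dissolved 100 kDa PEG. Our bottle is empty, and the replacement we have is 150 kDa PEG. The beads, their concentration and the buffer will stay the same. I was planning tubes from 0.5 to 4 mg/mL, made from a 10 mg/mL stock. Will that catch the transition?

Go ahead with your range and your stock. Prepare 0, 0.5, 1, 1.5, 2, 2.5, 3 and 4 mg/mL, and refine around the lowest concentration that gives clusters.

Ordinary scaling becomes badly misleading when such beads are moved from long PEG to short PEG of about 2–8 kDa. The required mass concentration can then rise some 40–50 times, possibly because small coils enter the grafted layer and their attraction is masked by it. Your replacement is 150 kDa, so its coils are somewhat larger than the ones that already work, and that allowance does not apply.

The usual estimates are adequate for choosing your tubes. Hard-sphere scaling predicts almost no change, while scaling by overlap concentration lowers the onset by about a quarter, to roughly 1.6 mg/mL. Your series covers both.

Stay near 20 °C and use microscopy or light scattering, since long chains can give strings and branched clusters that never settle. Allow between a day and two weeks for equilibration. Finally, dilute a clustered sample below onset and check that it comes apart.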